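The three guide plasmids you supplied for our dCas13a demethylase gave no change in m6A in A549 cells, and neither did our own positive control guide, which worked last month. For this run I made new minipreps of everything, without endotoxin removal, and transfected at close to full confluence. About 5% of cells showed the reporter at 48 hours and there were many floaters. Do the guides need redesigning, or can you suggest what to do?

I wouldn't redesign them yet. With only 5% reporter-positive cells and your positive control failing too, the transfection failed and the guides haven't been tested. Endotoxin probably explains the floaters, and high confluence would reduce uptake further.

Make endotoxin-free preps and transfect healthy, low-passage cells at 60 to 70% confluence, starting with 500 ng total DNA per well of a 24-well plate. Change the medium after about six hours. Include last month's DNA if you have any, as success with that alone would implicate the preps.

Aim for at least 50% positive cells before measuring m6A, and sort or electroporate if you can't get there. Redesign only if your control works and these three still don't.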